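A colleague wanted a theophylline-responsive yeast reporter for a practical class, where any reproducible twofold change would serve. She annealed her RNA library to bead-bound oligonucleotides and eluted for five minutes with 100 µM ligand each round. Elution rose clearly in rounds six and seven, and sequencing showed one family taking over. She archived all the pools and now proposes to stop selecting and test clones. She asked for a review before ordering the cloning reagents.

Clone the enriched pools and measure individual transformants, just as she proposes. Release from the beads rewards a change in structure on ligand binding, so these pools are a good place to find a working switch.

Capture does have a blind spot. An aptamer that ties up its docking sequence in its own fold loads poorly and is washed away, however well it would regulate. When a project needs the strongest possible switch, that justifies a parallel selection on a ligand column and a large screen of its late pools. Her class needs only a twofold change. Missing an exceptional regulator would cost her nothing, while ten column rounds would cost weeks.

She should proceed as follows.

1. Stop at round seven. Elution has risen twice, and further rounds would probably just increase the leading family's share.
2. Insert rounds five and seven into the reporter's 5′ UTR. The earlier pool supplies variety in case the dominant family does little in cells.
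3. Presort for fluorescence without theophylline, which removes inserts that block expression outright.
4. Grow about 100 clones per pool with and without ligand. Divide each reporter signal by that of a constitutive second fluorophore, then divide the untreated value by the treated value.
5. Sequence the clones that comfortably exceed twofold, and stop screening once the same hits keep returning.
6. Retransform those plasmids into fresh yeast to confirm that the response travels with the insert.
7. Measure a dose response and test a related compound, such as caffeine, for specificity. Include a reporter with no insert to reveal any general effect of the ligand on fluorescence.
8. If the best response is marginal, vary the length and stability of its closing stem, which can improve regulation without tighter binding.

The plan is sound, and she can place the order.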